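A larval avoidance assay is meant to show whether fruit fly larvae leave contaminated food. They quickly quit yeast containing Erwinia bacteria on nutrient agar, but remain on plain agar, probably because unfed bacteria make no repellent.

Flask trials are meant to select a food for starting biofilms on filter carbon. Sucrose does badly there as minerals run out, yet beats broth in flowing columns, which probably resupply them. Both tests can hide a response by underfeeding whatever produces it.

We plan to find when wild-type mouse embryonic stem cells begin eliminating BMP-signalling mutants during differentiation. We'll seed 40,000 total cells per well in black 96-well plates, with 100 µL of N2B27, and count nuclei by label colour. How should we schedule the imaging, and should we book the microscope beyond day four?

The schedule assumes that a small, heavily populated volume stays adequate.

| Part | Larvae | Filter | Stem cells |
|---|---|---|---|
| Restricted setting | Plain agar | Closed flask | Crowded well |
| Likely shortage | Fresh nutrients | Minerals | Proline |
| Weakened response | Departure | Colonisation | Elimination |

Competition could therefore seem late or absent, and longer imaging wouldn't restore a missing ingredient. Peculiar to this system, the shortage keeps cells alive: proline is needed to repress the mutants' protective stress response, and crowding probably depletes it.

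Elimination can be greatest at low density, but studies conflict, so verify this before booking. Compare about 3,200, 6,400 and 12,800 total cells per well with the planned 40,000, each with matched monocultures. Renew a fixed volume of medium daily at 0.2 mM proline, since richer dosing can itself kill. Use the density giving the most elimination with healthy monocultures, and concentrate imaging from day two to day four, expecting onset around day three.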